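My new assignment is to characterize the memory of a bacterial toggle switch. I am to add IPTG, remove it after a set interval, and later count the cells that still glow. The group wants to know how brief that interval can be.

The natural first attempt is shortening the exposure at our everyday dose. But a dose that works continuously can miss short pulses, making my minimum over twice too long. For pTAK117 in E. coli PB103, half an hour fails at 2 mM yet flips roughly a third to a half at 10 mM. For another system, I would first check normal against fivefold IPTG over half an hour to four hours. For that one, I will cross 2, 5, 10 and 20 mM with 15, 30 and 60 minutes, attaching the dose to every minimum.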